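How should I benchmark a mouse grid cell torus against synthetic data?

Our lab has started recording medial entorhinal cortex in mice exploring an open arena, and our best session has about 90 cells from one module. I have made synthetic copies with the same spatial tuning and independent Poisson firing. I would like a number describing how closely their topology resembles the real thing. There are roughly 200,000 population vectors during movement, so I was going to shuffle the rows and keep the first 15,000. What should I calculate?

Which rows you keep can decide the answer before you calculate anything. In rats, random rows largely lose the recorded torus, while the most active rows reveal it. Plain Poisson simulations go the other way. The likely explanation is that real activity peaks follow shared oscillations and carry reliable patterns, whereas Poisson peaks concentrate chance spikes. The evidence is narrow and comes from rats, so use the following to find out whether your mice behave similarly.

1. Make two movement subsets per dataset, one with 15,000 random rows and one with the 15,000 rows of highest mean activity. Give them equal standing in your analysis.

2. Add a third dataset and subset it both ways too. Before generating spikes, multiply all synthetic rates by a common, rectified sum of cosines with its mean scaled to one. Read the frequencies from your mouse's spike spectra. If the explanation carries over, this control will follow the recording when you switch rules.

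3. Reduce every subset to six principal components, thin it by density to 1,200 points, and run persistent homology through H2.

4. Since you want resemblance, build the reference R from the recording's barcode, and say which subset supplied it. Preserve the two longest H1 bars and the longest H2 bar, and cut the remainder to the minimum length in their dimension.

5. For each barcode B, compute Γ = 1 − d(B/u(B), R/u(R)), once for H1 and once for H2. The function d is bottleneck distance, and u is the greatest difference in births or deaths between any two of that barcode's bars. Both values must be high. About 0.6 is a rough guide from rats, but calibrate with your own shuffled spike trains.

6. Check overlap by taking the longest H1 bar's death minus the longest H2 bar's birth. You want a clearly positive number.

7. Run about 20 simulations and draws, and tabulate every dataset under each rule.

If the order changes between rules, report that. Don't conclude that your mouse lacks a torus from random rows alone.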